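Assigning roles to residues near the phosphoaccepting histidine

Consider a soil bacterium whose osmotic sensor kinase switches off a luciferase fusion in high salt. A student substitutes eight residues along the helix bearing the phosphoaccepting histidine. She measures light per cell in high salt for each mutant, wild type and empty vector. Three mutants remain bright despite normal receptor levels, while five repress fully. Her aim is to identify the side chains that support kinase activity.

Full repression establishes only that a kinase is active enough to silence the promoter. Beyond that point, weak and strong enzymes look identical, and plasmid overexpression may widen the blind spot. How often this happens cannot be predicted for a new receptor, so the five repressing mutants require biochemical measurement.

The variants are purified alongside wild type and a control whose phosphoaccepting histidine is replaced by alanine. Equal amounts are incubated with [γ-32P]ATP, sampled within the wild type's linear range, and separated by SDS-PAGE, in at least three repeats. Each background-subtracted autoradiographic signal is divided by its Coomassie signal and plotted against time:

Relative activity = mutant slope / wild-type slope.

The cutoff must lie outside the spread of wild-type preparations, with 0.5 serving as an arbitrary first choice. A confidence interval wholly below it identifies an important residue, however well the mutant represses. An interval spanning it settles nothing. Only normal results in both assays justify calling a residue unimportant under these conditions. Repressing mutants that cannot be purified are reported as "sufficient for reporter control; kinase contribution undetermined."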